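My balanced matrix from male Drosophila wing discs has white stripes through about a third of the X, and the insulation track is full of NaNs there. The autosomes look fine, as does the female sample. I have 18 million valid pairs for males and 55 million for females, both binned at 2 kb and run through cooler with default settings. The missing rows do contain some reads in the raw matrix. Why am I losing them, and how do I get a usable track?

Cooler's MAD-max filter is almost certainly masking them. The single male X has half the autosomal coverage in an already shallow library, so at 2 kb many bins can fail that filter or the minimum of 10 nonzero pixels. They get NaN weights despite containing reads.

Rebin to 5–10 kb and run cooler balance with --force. If stripes persist, compare masked rows against those cutoffs, then try --mad-max 10 or --min-nnz 5. MAD-max scales by each chromosome's median, so check min-nnz especially if the rows are very sparse. Confirm that balancing converges, and keep repeats masked.

Recompute insulation with a 50–100 kb window. To compare sexes, downsample female X contacts to the male count and use identical bins and masks.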